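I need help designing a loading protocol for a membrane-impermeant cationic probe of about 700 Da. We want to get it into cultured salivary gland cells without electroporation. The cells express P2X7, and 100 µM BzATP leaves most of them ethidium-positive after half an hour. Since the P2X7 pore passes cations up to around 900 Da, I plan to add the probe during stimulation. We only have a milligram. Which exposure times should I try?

Save the probe until you know that these cells admit something larger than ethidium. The 900 Da figure belongs to the canonical pore, and cells with more restricted permeability can still stain well with ethidium.

1. Set up parallel wells with ethidium bromide (394 Da as the salt) and TO-PRO-3 (671 Da as the salt), for both your cells and a known pore-forming line.
2. Give each combination vehicle, BzATP, or BzATP with a selective P2X7 antagonist.
3. Record every few seconds for your full half hour at 37°C with controlled pH. Score attached cells against each dye's vehicle mean plus three standard deviations, noting when they first cross it. A late onset would make a short loading pulse ineffective.

If both dyes enter and the antagonist blocks them, use the TO-PRO-3 time course to choose pilot exposures. Charge also affects entry, so the probe still needs its own test.

If TO-PRO-3 enters only the control line, try stronger or longer stimulation. Continued exclusion is a good reason to choose another delivery method. If the control stays dark too, fix the assay before deciding.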